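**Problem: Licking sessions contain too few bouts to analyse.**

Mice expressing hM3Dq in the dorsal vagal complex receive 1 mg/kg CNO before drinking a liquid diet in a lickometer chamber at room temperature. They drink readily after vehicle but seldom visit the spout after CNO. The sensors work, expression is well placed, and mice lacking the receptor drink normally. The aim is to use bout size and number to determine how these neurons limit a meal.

**Likely cause:** The telling detail is the 1 mg/kg dose, given with no record of body temperature. Although customary, it can stimulate brainstem neurons enough to bring on something resembling torpor, especially below thermoneutrality. A lickometer registers that as lost appetite. Correct targeting offers no protection, since the targeted cells produce the state.

**Remedy:** Longer sessions would leave the ambiguity in place, so reduce the activation.

1. Move the mice to calorimetry cages for three settling days and three baseline days.
2. Try vehicle and CNO at 0.03, 0.1, 0.3 and 1 mg/kg.
3. Track intake and hourly energy expenditure, and take thermal images before dosing and after 2 and 24 hours.
4. Return to the lickometer with the least CNO that curbs intake without cooling the mice or depressing expenditure.
5. Check for sickness by conditioned taste avoidance.

**Caution:** The bottom dose may suffice, but thresholds are poorly mapped, so verify each preparation. Label existing sessions as possibly affected by metabolic suppression. If every effective dose suppresses metabolism, report both outcomes.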